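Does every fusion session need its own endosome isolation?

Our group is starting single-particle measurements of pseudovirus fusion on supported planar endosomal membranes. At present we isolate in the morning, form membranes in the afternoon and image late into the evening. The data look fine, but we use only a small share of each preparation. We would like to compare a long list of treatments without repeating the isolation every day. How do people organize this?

One isolation can serve for up to two weeks, provided you refrigerate it at 4 °C. Avoid banking it at −80 °C as you would for a binding assay. The vesicles have to spread into a working bilayer, and after thawing they can yield an uneven membrane that supports no fusion. Particles still attach normally, so people are apt to blame the virus or the acid buffer.

Make membranes from the cold stock when needed. On day one and at each subsequent session, verify smoothness and determine what fraction of docked particles fuse with vehicle alone. Divide each treatment's fraction by the matching control from that session, then subtract from one to get inhibition.

Budget for about 25% less fusion by the end, and count more particles as your control falls. Start over with new endosomes after two weeks, or sooner if the loss is far larger.

Support for this is limited to Lassa pseudovirions in one laboratory. If you must freeze, first compare a small thawed sample with its unfrozen counterpart for both appearance and fusion.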